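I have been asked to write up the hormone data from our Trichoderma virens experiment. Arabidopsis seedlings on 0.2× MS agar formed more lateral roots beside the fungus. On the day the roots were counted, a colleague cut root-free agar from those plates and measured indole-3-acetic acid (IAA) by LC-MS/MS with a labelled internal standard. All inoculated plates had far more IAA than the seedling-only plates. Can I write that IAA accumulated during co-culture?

I would hesitate if the evidence came from rich broth, since a known producer can yield no detectable IAA in dilute plant medium, even with tryptophan. I would also distrust a spot identified only by its position on a chromatography plate. But this agar came from the plates where the roots responded, and mass spectrometry established identity. No extra cultures are needed. I will compare concentrations as usual, with plates as replicates, and report that IAA accumulated during co-culture. Whether it caused the branching is a separate question.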